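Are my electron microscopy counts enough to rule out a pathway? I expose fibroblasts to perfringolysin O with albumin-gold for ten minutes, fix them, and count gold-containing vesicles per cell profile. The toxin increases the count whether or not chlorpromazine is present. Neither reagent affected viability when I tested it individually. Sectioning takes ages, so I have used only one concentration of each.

Best answer: Not yet. Together, your reagents might wound cells, and repair vesicles could replace those the drug suppressed. That is only a possibility in fibroblasts, but you can check for wounding without sectioning.

Expose live coverslips to vehicle, each reagent and the pair, including several lower toxin concentrations. Count what percentage admit propidium iodide within your ten minutes. Repeat the microscopy where that stays under roughly 5% and chlorpromazine does not increase it, confirming that toxin still raises vesicle counts. If the pair demonstrably adds no damage, injury does not explain your negative result.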